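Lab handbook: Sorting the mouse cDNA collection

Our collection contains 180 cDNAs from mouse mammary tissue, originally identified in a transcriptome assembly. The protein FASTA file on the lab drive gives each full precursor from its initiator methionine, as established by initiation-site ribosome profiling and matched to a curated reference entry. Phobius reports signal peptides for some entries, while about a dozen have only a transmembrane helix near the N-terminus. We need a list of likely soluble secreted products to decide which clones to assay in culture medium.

An early helix deserves a second look when software such as TransDecoder has guessed where the protein begins. A start placed too far upstream pushes a signal peptide inward, where Phobius may call it a transmembrane helix. Such sequences should be trimmed to the nearest methionine upstream of the helix and resubmitted. In this collection, however, the starts are experimentally established and agree with curated references. Use the sequences as they stand and filter once.

1. Confirm that the Phobius output covers all 180 entries in the current file. A skipped sequence would otherwise be indistinguishable from a negative in the final list.
2. Keep the entries with a predicted signal peptide. Because each sequence has its real N-terminus, Phobius is examining the same region that the cell's targeting machinery encounters.
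3. From that group, set aside entries that also have transmembrane helices. These probably enter the secretory pathway but stay in a membrane, as many receptors do.
4. Classify the dozen entries with only an early helix as predicted membrane proteins. Do not shorten them, since that would remove real residues and could make a true anchor look like a cleavable signal.
5. Leave entries with neither feature off the list, recording them as having no predicted signal peptide. This wording matters because some proteins leave the cell by routes that Phobius does not detect.
6. Compare the shortlist with the curated localization notes. Soluble residents of the endoplasmic reticulum and lysosomes also carry signal peptides, and Phobius can make ordinary classification errors even on correct sequences.
7. Save the list with the predicted cleavage sites and the version of the FASTA file, so that others can trace each decision. Then assay the selected clones in both medium and cell lysate, because comparing the two helps distinguish poor secretion from poor expression.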